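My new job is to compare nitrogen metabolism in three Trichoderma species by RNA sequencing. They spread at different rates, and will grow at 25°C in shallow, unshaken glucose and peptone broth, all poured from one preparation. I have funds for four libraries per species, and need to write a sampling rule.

Most people would worry about variable peptone lots, but a single preparation removes that concern. What bothers me is that a finite ration must meet unequal demands. An ingredient can run short with fuel to spare, making capable cells look deficient. Fly cells pushed to make Hedgehog protein can leave it unprocessed because even complete medium provides too little cholesterol.

Amino acids could be my cholesterol. The greediest species might show weak growth-related expression and strong scavenging, which I'd misread as its nature.

Oomycete mats can consume half their free amino acids by 20% coverage and grow on after exhaustion, so appearance is a doubtful guide, though Trichoderma needs its own calibration. I'll assay filtered, deproteinized broth across 10–80% coverage, including ammonium and glucose. Unless something else goes first, my rule will be to harvest with at least half the uninoculated broth's amino acids remaining, similar across species and verified dish by dish.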